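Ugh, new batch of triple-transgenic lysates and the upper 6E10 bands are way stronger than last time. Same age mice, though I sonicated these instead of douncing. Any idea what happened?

The sonication is my best bet. It breaks up membranes much more thoroughly than a Dounce, and 6E10 sees human APP as well as Aβ, so stronger upper bands needn't mean more oligomers. These are the causes I'd consider, likeliest first.

1. You extracted more APP. Sonication makes small vesicles that survive a benchtop spin, boosting full-length APP at around 100 to 130 kDa. Go back to douncing and, for a soluble fraction, spin the detergent-free homogenate at 100,000 × g for an hour.
2. You dispersed deposits or heated the samples. Plaque material can move into the supernatant in older mice, and heat can aggregate protein, usually giving smears or signal in the wells. If you must sonicate, use a few pulses of one to two seconds at low amplitude, cooling on ice between them.
3. The blot or the mice differed. Check loading by total protein stain, and compare exposure, antibody lot and sex, since 3xTg females generally have more amyloid. If these brains were less well perfused, bands near 50 and 25 kDa could be mouse IgG, which a secondary-only strip will reveal.

The quickest check is to run old and new lysates on one gel, then probe duplicate lanes with 6E10 and an APP C-terminal antibody. If the difference disappears, it was the blotting. If both antibodies show the same bands increasing, it's APP or its fragments. If only 6E10 does, try 22C11 to catch soluble APP before considering Aβ aggregates. A band near 55 kDa that's still unexplained might be 6E10 cross-reacting with human tau, so see whether it also appears in a tau-only transgenic prepared the same way. To confirm that sonication is the cause, dounce one spare brain, split the homogenate, sonicate half and spin both identically.

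Don't pool numbers across the two preparations. A hard spin may clean up the new lysates if they're detergent-free, but it won't undo fragmentation, so re-extract from any remaining tissue. Failing that, compare groups only within each batch.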